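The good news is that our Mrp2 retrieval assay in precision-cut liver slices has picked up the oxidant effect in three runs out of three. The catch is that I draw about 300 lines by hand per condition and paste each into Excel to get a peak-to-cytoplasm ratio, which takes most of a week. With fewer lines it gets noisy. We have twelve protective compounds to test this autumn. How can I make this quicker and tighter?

Automate the lines in Fiji, so that you measure every suitable canaliculus in each field. Allow a few days to set it up, after which a run should take an hour or two of checking.

1. Co-stain for ZO-1 and build a mask from that. A mask based on Mrp2 would shift as it internalizes and miss the most affected canaliculi.
2. Using thin confocal sections with 0.1 µm pixels, smooth lightly, threshold, close the gap between paired junction lines and skeletonize. Extract perpendicular profiles, 8 µm by 0.3 µm, along straight stretches. Keep the best 20 to 30 per field, with two ZO-1 peaks within 15% in height and a deep valley.
3. Sum background-subtracted Mrp2 in 0.5 µm windows on both ZO-1 peaks. Divide by the sum in the next 0.5 µm outward plus a deeper 1 µm window on each side, and export to one CSV file. Omit the center, which can be either lumen or microvilli and probably adds noise if your current peak falls there. Record canalicular width too, because dilation can shift the ratio.
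4. Start with ten fields from each of three slices per condition, chosen on the ZO-1 channel. Keep settings fixed, avoid saturation and sample at a consistent depth beneath the damaged cut surface.
5. Validate against your three existing runs, restaining spare sections if needed. Compare separation with your old ratio and whole-profile variance, then lock the settings. See whether fields, slices or livers vary most, and add replication there.

For the screen, include vehicle, oxidant alone and ideally a known protector from every liver, stained together. Express protection as percentage rescue within each liver, and count livers as your n. I'd test all twelve at one nontoxic concentration in three or four livers, then run dose responses and compound-only controls on the best. Check ATP in parallel slices so that toxicity doesn't confuse the ranking.

If segmentation proves unreliable, keep drawing lines but store them in the ROI Manager and let a macro calculate all the ratios. That removes the pasting for an afternoon's work.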